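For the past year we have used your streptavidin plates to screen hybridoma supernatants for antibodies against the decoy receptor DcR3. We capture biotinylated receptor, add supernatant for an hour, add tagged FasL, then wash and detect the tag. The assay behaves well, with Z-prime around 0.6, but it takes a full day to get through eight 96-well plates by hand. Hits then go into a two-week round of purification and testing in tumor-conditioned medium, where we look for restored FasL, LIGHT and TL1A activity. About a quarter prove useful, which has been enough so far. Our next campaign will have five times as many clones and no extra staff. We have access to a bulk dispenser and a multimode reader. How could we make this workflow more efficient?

I would move the same assay to 384-well streptavidin plates and use your dispenser for every common reagent. Forty plates become ten, which should take one to two days.

- Start with 20 to 25 µl per well at your current concentrations, and capture the receptor the day before.
- Transfer supernatants with a 96-channel pipettor if you can borrow one, or an electronic multichannel, since this becomes the slowest step.
- Without a washer, dispense about 80 µl of wash buffer and empty by flicking or a gentle inverted spin.
- Run one plate of known positives and negatives first, looking for Z-prime above 0.5 and similar rankings.

The larger burden will be five times as many hits entering purification. Retest them as supernatants against FasL, LIGHT and TL1A at three dilutions, normalized to IgG concentration. Adding antibody first tests only prevention of binding, but DcR3 in conditioned medium may already be loaded, and an antibody may release one ligand while leaving another bound. So also preload wells with each ligand for two hours, add supernatant for about six with ligand held constant, and compare retained ligand with an isotype control. Purify only the strongest with the blocking and release profile you need. Try this on archived hits to check that it keeps your useful quarter and whether release predicts success, and freeze the runners-up.

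If washing still limits you and your reader supports TR-FRET, a no-wash assay is worth developing, although it needs new labels and checks for medium interference. Keep preloading the receptor onto any streptavidin reagent, because biotin in the medium competes for it.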